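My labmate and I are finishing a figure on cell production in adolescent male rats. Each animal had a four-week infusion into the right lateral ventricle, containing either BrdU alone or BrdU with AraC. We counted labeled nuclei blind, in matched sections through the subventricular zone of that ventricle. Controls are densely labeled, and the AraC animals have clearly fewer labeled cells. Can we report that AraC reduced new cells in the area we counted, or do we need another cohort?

**Best answer:** You can report it from the animals you have.

The time to worry about this design is when the cells of interest divide away from the ventricles. Infused BrdU and AraC seem to penetrate only a short way, even over several weeks. Somewhere like the medial amygdala, controls may be almost unlabeled and the inhibitor may have no effect. A study there would need systemic BrdU and its own test of local suppression.

You counted the subventricular zone, in the wall of the very ventricle you infused. Those progenitors lie right beside the fluid carrying the drugs, and your densely labeled controls fit with that. Limited penetration gives you no reason to add a cohort or change the BrdU route.

Take one value per rat, average within each group, and express the knockdown as 1 − (mean AraC count ÷ mean control count). Plot the individual animals and give the usual measure of uncertainty. Your legend can say that AraC reduced the number of BrdU-labeled cells in the subventricular zone on the infused side.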